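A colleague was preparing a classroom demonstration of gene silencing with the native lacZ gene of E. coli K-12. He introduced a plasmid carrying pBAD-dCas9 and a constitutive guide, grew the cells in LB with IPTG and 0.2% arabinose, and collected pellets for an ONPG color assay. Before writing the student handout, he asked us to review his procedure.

Most people would also reach for 0.2% arabinose, but lacZ is catabolite-sensitive, so the sugar alone might dim the color. A matched control would reveal that loss without repairing it.

He should begin with IPTG and no arabinose. Uninduced pBAD can supply enough dCas9 to cut expression about a hundredfold. Both the sugar effect and that figure come from gusA, so he should check lacZ by assaying no-guide cells with and without arabinose, and guide-bearing cells without it. If silencing is poor, he can add minimal doses that leave the control undiminished.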